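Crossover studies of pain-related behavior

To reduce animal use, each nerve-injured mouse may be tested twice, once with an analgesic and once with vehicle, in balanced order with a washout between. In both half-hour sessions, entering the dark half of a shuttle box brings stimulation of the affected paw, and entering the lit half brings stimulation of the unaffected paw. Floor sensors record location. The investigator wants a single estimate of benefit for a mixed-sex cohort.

Pairing removes stable differences between animals, but it cannot guarantee that there was any avoidance to treat. The same procedure may drive males out of the dark and leave females unmoved. Whole-session occupancy can conceal this, so a paired test on totals may understate the benefit.

Analyze the vehicle sessions first, one sex at a time. Plot light occupancy over six equal intervals and subtract the first percentage from the sixth. Require an overall dark preference together with a rise, assessed from individual traces and the confidence interval of the mean. Inspect first and second visits separately, since learning can carry over.

For each sex meeting this standard, subtract every mouse's vehicle shift from its drug shift and report the mean with an interval, allowing for test order. Read it alongside crossings and withdrawal thresholds. A sex that misses the standard is presented as inconclusive, and a single estimate is justified only when both meet it and agree. Failure in females rests on little evidence and does not imply that they hurt less.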